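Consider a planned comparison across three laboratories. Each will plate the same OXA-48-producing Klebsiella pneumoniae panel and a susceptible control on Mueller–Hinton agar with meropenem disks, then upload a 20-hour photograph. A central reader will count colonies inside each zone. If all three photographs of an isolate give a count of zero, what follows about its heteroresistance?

Start with what a photograph counts. Let N(t) be the number of in-zone colonies visible at hour t, and let L be the number that first become visible between hours 20 and 40. Then N(40) = N(20) + L.

Finding N(20) = 0 implies N(40) = 0 only if L is zero. In OXA-48-producing K. pneumoniae, L can be positive even when the overnight zone is wide and empty. Agreement among three sites does not measure L, because they all stop at the same hour. An early zero is therefore undetermined.

To obtain L, each site must take its diameters at the standard time, reincubate the same clear plates and control at 37 °C, and photograph them again at 40 hours.

The equation says nothing about what founded those colonies. They may come from resistant cells, or from ordinary survivors after the isolate's enzyme depletes the drug. The susceptible control lacks that enzyme, so its clear zone cannot decide the matter.

Provided the control stays clear, score L > 0 as presumptively positive and N(40) = 0 as screen-negative only.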